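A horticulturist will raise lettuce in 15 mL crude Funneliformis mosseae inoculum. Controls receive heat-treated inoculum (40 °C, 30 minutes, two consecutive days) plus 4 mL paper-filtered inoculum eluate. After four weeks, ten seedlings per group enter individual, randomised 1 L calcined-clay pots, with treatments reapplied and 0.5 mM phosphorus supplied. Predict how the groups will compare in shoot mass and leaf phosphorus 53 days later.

Let's follow a fungal spore destined for a control pot. It sits, thick-walled and dormant, among substrate and colonised root fragments. We warm it to at most 40 °C for half an hour, much as sunlit topsoil might on a summer afternoon. It cools, rests overnight and gets the same again. Some exposed hyphae may suffer, but the spore should survive, as should fungus sheltered inside roots. Repeated heating only works if each round is lethal to active cells, and this is far below steaming temperature.

Next we put our spore beside a lettuce root in moist substrate. It germinates and enters the root over the following weeks, just like its unheated counterpart. At transplanting we add another live dose, then allow 53 more days. We would need a nearly complete kill to keep the controls uncolonised. Even losing half the propagules would probably cause only a short delay over 81 days.

Could fungus also arrive in the eluate or from neighbouring pots? These spores are roughly 100 to 300 µm across, so intact filter paper retains them, and separate pots leave only occasional splash. Both routes are minor beside the live inoculum we add directly.

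We might also wonder whether 0.5 mM phosphorus makes the plant shut the fungus out. It may reduce colonisation and its benefit, but is unlikely to prevent it, especially as calcined clay can bind phosphate. It also acts on both groups alike.

So we should expect both groups to be mycorrhizal, with similar shoot mass and leaf phosphorus, which tells us nothing about whether the fungus helps lettuce. For a true comparison, we should autoclave the control inoculum at 121 °C or steam it near 100 °C for about an hour on each of two days, keep the filtered eluate, and stain roots before transplanting and at harvest.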